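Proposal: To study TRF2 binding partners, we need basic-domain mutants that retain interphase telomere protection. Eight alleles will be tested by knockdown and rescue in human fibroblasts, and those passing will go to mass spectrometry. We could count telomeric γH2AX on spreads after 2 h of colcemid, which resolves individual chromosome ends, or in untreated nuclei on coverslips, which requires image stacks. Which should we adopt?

Review: The options differ in whether a treatment stands between the state of interest and its measurement. An intervening treatment can be ignored if it is too brief to provoke a response. Yet what counts as brief depends on the specimen, and mutants in the responding machinery need not be as slow as their parent.

Two hours of colcemid is normally harmless to telomere protection, which lasts for about four. Some single substitutions in this very domain apparently shorten that margin enough to produce foci during the arrest. Spreads could therefore make you discard exactly the alleles you want, those that are sound in interphase, and sharper images would not reveal the mistake.

Adopt the coverslips for all eight, since one allele's timing doesn't predict another's. Score 45 nuclei per line in three biological replicates against the wild-type rescue. Accept a normal count only if knockdown alone raises foci and wild-type protein brings them down. Should a passing allele later show extra foci on 2 h spreads, read that as probable accelerated mitotic deprotection, and keep it on your list.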